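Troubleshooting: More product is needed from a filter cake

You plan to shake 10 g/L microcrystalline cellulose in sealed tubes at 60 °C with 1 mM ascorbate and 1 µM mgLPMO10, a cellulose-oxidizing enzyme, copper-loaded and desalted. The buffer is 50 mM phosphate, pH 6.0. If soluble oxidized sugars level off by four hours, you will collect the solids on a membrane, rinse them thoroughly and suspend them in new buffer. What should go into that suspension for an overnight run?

Remedy: Add both enzyme and ascorbate, as you would at any start. Bring the rinsed solids to 10 g/L in the phosphate buffer, mix in mgLPMO10 to 1 µM, and add freshly dissolved ascorbate to 1 mM.

Explanation: There is a similar situation in which a second dose of ascorbate costs you product. When mgLPMO10 first stalls under these conditions and stays in its original liquid, it has run short of working enzyme while usable reductant remains. New enzyme restarts that mixture, and new enzyme with another 1 mM ascorbate gives less.

Your filtration removes the reason for holding ascorbate back. The leftover reductant passes through the membrane with the soluble sugars, and rinsing clears what was trapped in the cake. The enzyme needs its copper reduced before it can cut cellulose, and neither clean cellulose nor phosphate will do that job. Enzyme added by itself would therefore have little to run on. Give the suspension both ingredients, seal the tubes and return them to the 60 °C shaker overnight.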